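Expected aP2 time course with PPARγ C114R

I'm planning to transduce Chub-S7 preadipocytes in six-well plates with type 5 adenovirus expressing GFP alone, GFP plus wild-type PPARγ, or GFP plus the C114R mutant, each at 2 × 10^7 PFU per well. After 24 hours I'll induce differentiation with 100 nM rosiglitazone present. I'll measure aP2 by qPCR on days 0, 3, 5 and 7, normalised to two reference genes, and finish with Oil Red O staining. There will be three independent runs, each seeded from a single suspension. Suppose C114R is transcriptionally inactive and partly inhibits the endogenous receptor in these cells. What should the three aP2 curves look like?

I picture a preadipocyte in a nearly confluent well, meeting roughly 20 to 100 infectious particles. Could its dose depend on the preparation? It could somewhat, but the capsid, PFU and starting cell suspension are matched. Modest differences would change the gaps between curves without reversing them, because extra active receptor still helps and an inhibitory receptor still hinders. Delivery would have to be poor to erase either effect, and GFP fluorescence would reveal that.

Over the next day, the cell makes the receptor, and then rosiglitazone arrives. I wonder whether this strong agonist could rescue the mutant, as it can some ligand-binding mutants. But C114R disrupts a zinc finger in the DNA-binding domain, which ligand cannot repair. The endogenous receptor is activated while remaining partly inhibited.

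Will the cell still carry the vector on day 7? Adenoviral DNA stays episomal, but confluent, differentiating cells divide little, so dilution should be small. Some late decline in expression would not undo the earlier effects on differentiation.

I therefore expect all three curves to start low on day 0, with wild type perhaps slightly raised already. Wild type should rise earliest and highest, GFP alone should rise substantially through endogenous PPARγ, and C114R should rise more slowly, staying below GFP but above its own baseline. The order on days 3, 5 and 7 should be wild type, then GFP, then C114R, with the mutant's deficit probably clearest on days 5 and 7. Oil Red O staining should follow the same order.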